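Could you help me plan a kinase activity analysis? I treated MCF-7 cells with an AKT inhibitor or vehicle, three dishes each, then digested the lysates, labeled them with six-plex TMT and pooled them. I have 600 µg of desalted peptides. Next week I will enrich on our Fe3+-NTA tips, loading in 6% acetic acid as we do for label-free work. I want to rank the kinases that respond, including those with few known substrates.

Your ranking depends on substrate coverage, so fix the loading buffer first. TMT-labeled phosphopeptides can run through Fe3+-NTA in 6% acetic acid, even though unlabeled ones bind. All six channels are lost together, so ratios look healthy while sparsely covered kinases disappear.

1. Load equal pilot portions in your usual buffer and in 0.5% aqueous acetic acid, about pH 3, without acetonitrile. Equilibrate each tip in its loading buffer.
2. Wash with 1% trifluoroacetic acid in 80% acetonitrile, then 0.5% acetic acid. Elute with 200 mM ammonium dihydrogen phosphate and desalt.
3. Dry and desalt each tip's flow-through and washes, then re-enrich in 0.5% acetic acid. Estimate recovery as E/(E+F), using each peptide's first and second eluate areas. This overlooks anything that never binds.
4. Choose the buffer by recovery, precursor areas and phosphopeptide counts, since the gain on your tips is uncertain, and enrich the remainder.

Then score each kinase from its annotated substrates' log fold changes. Report substrate counts, and mark poorly covered kinases as undetermined.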